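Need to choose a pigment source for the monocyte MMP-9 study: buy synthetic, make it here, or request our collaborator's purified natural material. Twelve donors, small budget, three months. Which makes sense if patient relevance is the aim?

I'd request the collaborator's natural material, assuming this is Plasmodium falciparum hemozoin. Patients' monocytes ingest crystals coated with lipids and proteins, and both oxidized lipids and bound fibrinogen have been implicated in MMP-9 release. Ask how it was purified, though, because protease, detergent and solvent washes remove much of that coating.

1. Request one lightly washed, mycoplasma-free batch for all twelve donors, plus mock-processed uninfected red cells. About 5 to 10 mg should cover a small-well study with a pilot.
2. Quantify it by heme content, check endotoxin, and freeze single-use aliquots protected from light.
3. Pilot roughly 10, 30 and 100 µM heme equivalents in two donors, opsonizing consistently and checking uptake and viability.
4. Run untreated, mock, pigment, latex bead and LPS conditions within each donor. Measure MMP-9 at 24 hours by ELISA, adding TIMP-1 if affordable.

Collect supernatants in serum-free medium if your cells tolerate it, since serum contains MMP-9, and minimize neutrophil contamination for the same reason.

If the material can't arrive within three weeks, buy synthetic and frame the study around the crystal itself, which may induce little MMP-9. Ask for electron micrographs showing parasite-sized crystals, about 0.5 to 1 µm, since size can affect potency, at least in mouse macrophages. A small vial also makes a useful comparator at equal heme doses. Making your own is cheapest only if someone already prepares and characterizes it routinely, as troubleshooting could consume much of your three months.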